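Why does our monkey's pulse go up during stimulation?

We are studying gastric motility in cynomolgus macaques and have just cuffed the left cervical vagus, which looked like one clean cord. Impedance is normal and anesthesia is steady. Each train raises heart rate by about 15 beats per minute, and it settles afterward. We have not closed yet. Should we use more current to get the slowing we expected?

Check for sympathetic trunk inside the cuff before adding current. In rhesus macaques it can adjoin or fuse with the vagus, and stimulating both may reverse the cardiac response. Trace it under magnification, gently open any shared epineurium while sparing fascicles, and recuff with the trunk excluded. Retest with 30-second trains during spontaneous breathing under propofol. The rhesus pattern is breathing slowed by over 20% with little pulse change. Support for the reversal is slight and your species may differ, so compare identical trains before and after reseating.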